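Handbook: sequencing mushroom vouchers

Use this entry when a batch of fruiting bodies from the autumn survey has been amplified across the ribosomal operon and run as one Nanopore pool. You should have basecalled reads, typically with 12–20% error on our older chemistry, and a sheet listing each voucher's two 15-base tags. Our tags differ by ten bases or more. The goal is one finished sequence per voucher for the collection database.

Tags are read as badly as the rest of the molecule, so even well-separated tags can be confused under a generous search. The resulting foreign reads are not reliably outvoted. Step 1 therefore matters most.

1. Require both tags, with at most two edits each, and set primer tolerance separately. Four edits yields many more reads but can turn a handful of consensus errors into dozens.
2. Filter by quality and length, then count reads per voucher. Require 30 and plan for 100 or more, because a depth that names a species may still leave sequence errors.
3. Retry vouchers below 30 at three edits, which usually costs little accuracy. Resequence any still short, since going to four risks mixing them.
4. Cluster each voucher's reads or search them against our reference library. Other species from the batch suggest tag crossover. Moulds or mites from the mushroom itself carry the correct tags, so tighter matching cannot remove them.
5. Build and polish the consensus. Compare a few with independent references, both counting and ignoring indels, because remaining errors often lie near them. Expect about 0.1–0.2% error. If loosening the match changes a well-covered sequence, suspect the looser result.
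6. Confirm the edit limit, since it rests on few taxa and one pipeline. Leave some tag pairs unused in each pool and sort at several settings. Stay below the setting where the share of reads in empty pairs or wrong taxa jumps.
7. Confirm the depth, since the plateau differs among labs. Repeatedly draw random subsets of several sizes from a few deep vouchers and score each consensus against an independent reference. Sequence more if error is still dropping at your target.
8. Recalibrate when chemistry, tags, or software change, because the safe limit may move. If strict matching discards too much, consider more widely separated tags of 20–30 bases.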